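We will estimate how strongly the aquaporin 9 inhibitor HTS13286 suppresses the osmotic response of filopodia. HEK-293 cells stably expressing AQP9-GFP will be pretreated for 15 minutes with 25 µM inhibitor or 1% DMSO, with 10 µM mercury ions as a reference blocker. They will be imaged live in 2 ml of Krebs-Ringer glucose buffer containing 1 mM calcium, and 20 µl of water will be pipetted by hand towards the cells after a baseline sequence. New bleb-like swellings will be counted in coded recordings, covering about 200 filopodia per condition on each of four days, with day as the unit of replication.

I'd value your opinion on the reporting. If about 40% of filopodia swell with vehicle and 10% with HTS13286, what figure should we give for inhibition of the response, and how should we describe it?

Let's start with what the pipette delivers. The water dilutes the whole dish by only 1%, so our stimulus is the brief, local hypotonic plume. It also pushes on the cells, and we should ask whether that could make swellings. Gentle flow mostly bends or sweeps filopodia, whereas we are counting new bulges. Both arms get the same push, so any inhibitor-insensitive mechanical background must fit within the remaining 10%. If it were 5%, inhibition of the osmotic part would be 30/35, or 86%, leaving our conclusion intact. A matched puff of buffer would measure it.

Next, 1% DMSO adds roughly 140 mOsm, but it crosses membranes and should equilibrate well within 15 minutes. With the same final DMSO in the inhibitor dishes, both arms face the same gradient. The plume also briefly dilutes the inhibitor and calcium, but the calcium dip is shared, and any loss of block over those seconds would only make our estimate slightly conservative.

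So we calculate 1 − 10/40 and report about 75% inhibition. We can write, "HTS13286 (25 µM) reduced the proportion of filopodia swelling after local water addition from 40% to 10%, a 75% relative reduction (30 percentage points)," with a confidence interval from the four paired days. We show mercury alongside as a reference, without treating it as complete block. The figure describes how often filopodia respond, so we should not call it a 75% fall in AQP9 water permeability.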